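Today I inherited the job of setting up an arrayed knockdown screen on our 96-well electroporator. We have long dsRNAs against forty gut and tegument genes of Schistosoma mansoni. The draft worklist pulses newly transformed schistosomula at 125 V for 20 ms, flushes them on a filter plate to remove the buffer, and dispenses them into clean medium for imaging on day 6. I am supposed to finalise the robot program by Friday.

That flush would remove what does most of the silencing. Larvae this young need long dsRNA left around them, probably because they ingest it almost immediately. As drafted, I'd expect 0–15% knockdown for gut genes and roughly half for tegument genes, which would skew the hits. Simple soaking should take both beyond 75%.

I'll drop the pulse and have the robot dispense into medium containing 30 µg/ml dsRNA, left for six days. Since other labs' experience is mixed, I'll first check both programs by qPCR on one gene from each tissue.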